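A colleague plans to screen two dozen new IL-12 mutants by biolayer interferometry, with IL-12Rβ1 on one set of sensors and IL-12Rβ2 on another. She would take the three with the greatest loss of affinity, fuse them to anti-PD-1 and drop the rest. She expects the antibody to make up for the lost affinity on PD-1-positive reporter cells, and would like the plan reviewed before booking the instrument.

Each sensor trace comes from a cytokine meeting one isolated receptor chain, whereas a cell presents both chains together. The screen can thus locate a defect without showing whether cell attachment is lost. Mouse p35 Y163A/K166A binds isolated IL-12Rβ2 poorly and would look attractive here, yet it binds cells well and gets essentially no lift from anti-PD-1 on PD-1-positive reporters. Mouse p40 E81A/F82A binds cells poorly and gets a large one.

She should use the established low-binding p40 design as her lead and change how she orders the newcomers. Before attaching any antibody, she should compare them with wild type by flow cytometry on intact cells with the full receptor. Those with sharply reduced binding and some remaining signaling are the ones to try first. That pattern may not hold for other mutations, so it gives her no grounds to drop the rest.

Each candidate then needs its anti-PD-1 fusion titrated against a matched irrelevant-antibody fusion on the reporters, through doses that produce a response. I recommend approving the plan with that comparison deciding which mutants stay.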